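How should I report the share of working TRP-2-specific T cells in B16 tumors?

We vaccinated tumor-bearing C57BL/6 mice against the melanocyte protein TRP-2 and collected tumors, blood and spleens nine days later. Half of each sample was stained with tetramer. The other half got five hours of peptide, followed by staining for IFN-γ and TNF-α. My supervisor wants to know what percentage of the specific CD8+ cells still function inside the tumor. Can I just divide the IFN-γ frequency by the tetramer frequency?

What stands out is that TRP-2 is a self antigen and your cells were only recently primed. In tumors, such cells may have too few receptors, or too little affinity, to hold tetramer. Hours of abundant peptide can still trigger them, and even feeble producers score positive. Your denominator could therefore lose more cells than your numerator, making impaired cells look fully functional.

Instead, widen your gates to include CD3-low and CD8-low cells, subtract backgrounds, and plot both frequencies side by side. For each mouse and tissue, calculate relative detection as tetramer percentage divided by IFN-γ percentage. Values below one in tumor but near one in blood suggest that tetramer is missing tumor cells. Neither count is the true total.

To answer your supervisor, compare IFN-γ brightness and TNF-α coproduction among IFN-γ-positive cells across all three tissues. Next time, add CD107a for degranulation and tenfold peptide dilutions for sensitivity.

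The evidence for this undercount is narrow and no correction factor is established, so estimate the gap in your own mice.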